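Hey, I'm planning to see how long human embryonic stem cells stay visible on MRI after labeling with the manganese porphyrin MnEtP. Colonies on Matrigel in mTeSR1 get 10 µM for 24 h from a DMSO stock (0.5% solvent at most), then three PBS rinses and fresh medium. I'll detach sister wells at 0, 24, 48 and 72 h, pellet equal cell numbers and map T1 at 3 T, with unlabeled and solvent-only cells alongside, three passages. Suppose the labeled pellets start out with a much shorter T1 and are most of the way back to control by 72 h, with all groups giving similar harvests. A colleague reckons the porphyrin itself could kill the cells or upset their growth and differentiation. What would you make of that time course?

I'd read it as good initial labeling that mostly fades within three days, giving you a useful imaging window of roughly a day or two in these pellets. Your colleague's concern would matter if labeled cells were dying off or stalling, but substantial killing or slowed growth would reduce their harvests, and yours match both controls. Pelleting equal numbers also keeps the T1 comparison fair. These cells double roughly daily, so division alone could cut the label per cell to around an eighth by 72 hours, and any efflux would add to that. Harvests don't establish differentiation potential, but you needn't invoke altered cell fate to explain fading this ordinary.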